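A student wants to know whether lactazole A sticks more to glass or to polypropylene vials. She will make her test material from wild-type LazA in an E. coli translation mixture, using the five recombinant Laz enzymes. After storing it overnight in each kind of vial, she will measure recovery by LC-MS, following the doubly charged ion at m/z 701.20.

1. The order in which LazA meets its enzymes changes the product's mass. What would azole-first staging give her?

It would give macrocycles with one dehydration extra or missing, which her chosen trace would overlook.

2. How does she get the right compound?

She adds all five enzymes, Streptomyces tRNA-Glu and its synthetase simultaneously in ATP-containing reaction buffer, then incubates for about 16 hours at 25 °C. Those byproducts stay under 1%.

3. When should she fill the vials?

She should proceed once her peak matches a standard's retention time and fragments, with negligible signal at 692.20 and 710.20.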